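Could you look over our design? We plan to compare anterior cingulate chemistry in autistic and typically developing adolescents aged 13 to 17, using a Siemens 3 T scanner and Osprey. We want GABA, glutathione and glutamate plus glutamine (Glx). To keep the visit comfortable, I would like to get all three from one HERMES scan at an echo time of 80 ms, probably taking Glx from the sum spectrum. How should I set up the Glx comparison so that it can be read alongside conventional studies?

Add a short-echo-time PRESS scan and make it your primary Glx measure. At this age, in this region and on your kind of setup, neither the HERMES sum nor the GABA difference spectrum reliably ranks people as PRESS does. You therefore could not assume that a group difference in HERMES Glx would appear with PRESS.

Rescaling cannot help, since it keeps everyone in the same order, and tissue correction does not reliably bring the methods together. The sum may seem safer because it involves no subtraction, but both spectra use all the acquired data, and sum Glx correlates with linewidth.

1. Keep HERMES for GABA and glutathione.
2. In the same voxel, run PRESS with a 35 ms echo time and 64 averages repeated every 2 seconds. Allow about two minutes, plus setup and a water reference.
3. Fit Glx separately from PRESS, the sum and the difference spectrum.
4. Compare the groups on PRESS Glx. If someone completes only HERMES, keep that value exploratory and do not use it to fill the gap.
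5. Results differ between labs, so check agreement in your participants who have both scans. Calculate the Spearman rank correlation of each HERMES estimate with PRESS, with confidence intervals. A convincingly strong correlation supports using that estimate to rank people, but not to supply absolute values.

You may ask whether this is sure to work. You can rely on PRESS to give you a measure comparable with conventional results, and that is why I recommend it outright. Whether it lies closer to true Glx is not established. Using HERMES alone in a later study is only an option to test, and step 5 is the test. For this study, book the extra minutes for every adolescent in both groups.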